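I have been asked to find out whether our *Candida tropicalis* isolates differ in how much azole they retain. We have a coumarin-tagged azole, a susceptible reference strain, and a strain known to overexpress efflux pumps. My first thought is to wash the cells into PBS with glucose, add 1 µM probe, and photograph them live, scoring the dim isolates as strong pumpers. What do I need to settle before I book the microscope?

I need to settle the loading medium. In *C. albicans*, this kind of probe at 1 µM leaves even susceptible cells dark in PBS, with or without glucose, whereas in the rich medium YPAD they label and high-efflux cells stay dark. Either accumulation depends on growth and ergosterol synthesis, or the medium's chemistry governs how much probe reaches the cells. If *C. tropicalis* behaves similarly, my plan would score every isolate as a strong pumper.

Since my species is different, I will check it with the two reference strains. I will divide growing cultures of each among PBS, PBS with 2% glucose, and YPAD, add 1 µM probe, and wait two hours. After washing and mounting in PBS, I will image at fixed settings beside unstained cells.

Every later run needs the susceptible *C. tropicalis* reference, and dim isolates count only when it is labeled. Any statement about resistance will come from separate minimum inhibitory concentrations. I will book the first session for this comparison and adopt the medium that labels the susceptible strain and separates the pair, preferring YPAD.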